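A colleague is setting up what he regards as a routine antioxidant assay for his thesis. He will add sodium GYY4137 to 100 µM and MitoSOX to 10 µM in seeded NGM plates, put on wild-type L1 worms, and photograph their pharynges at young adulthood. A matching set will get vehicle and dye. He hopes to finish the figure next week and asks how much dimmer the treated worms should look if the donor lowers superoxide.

He may see almost no fluorescence even if superoxide is unchanged. At these concentrations GYY4137 can quench MitoSOX on the plate, probably leaving too little working probe to reach the animals. The evidence is qualitative, so there is no expected percentage or correction factor. Superoxide might fall as well, but his images couldn't separate the two effects.

The most valuable addition is a test of the plates themselves.

1. He should prepare seeded, worm-free plates with vehicle (A), donor (B), dye and vehicle (C), and dye and donor (D). Mixing order and incubation time must follow his assay.
2. He should measure fluorescence and compare D − B with C − A. If C is too dim for a fair comparison, he should oxidize C and D equally.
3. If D − B is lower, he should conclude that the donor interferes and set aside any co-exposure images.

If his preparation passes, he can grow the worms as intended at 20 °C, calculating the dye over the whole plate volume. They need 1 hour on seeded, dye-free plates to clear the gut before he images the terminal pharyngeal bulb. Nearly blank worms would still need confirmation by another method.

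If it fails, he should try separating the exposures.

1. He should raise worms with donor or vehicle and no dye.
2. Just before washing, he should briefly expose some vehicle worms to donor.
3. He should wash all groups, stain on donor-free plates with 10 µM MitoSOX, and clear and image as above.
4. He should check that the briefly exposed worms match the vehicle group.

This procedure hasn't been shown to restore a valid reading. Even a matching control leaves open interference from internalized donor, and the treatment's effect could fade during staining. If he can't validate it, he needs an independent redox sensor validated with GYY4137.

My recommendation is to postpone the figure and pour the worm-free plates first.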